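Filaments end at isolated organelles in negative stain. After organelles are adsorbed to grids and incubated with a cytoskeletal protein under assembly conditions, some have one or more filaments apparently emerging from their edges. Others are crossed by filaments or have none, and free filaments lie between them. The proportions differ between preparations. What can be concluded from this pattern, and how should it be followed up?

The pattern alone shows only that filaments and organelles end up in the same places. An apparent emerging filament could have been nucleated there, captured after forming in solution, or deposited by chance. It may also continue underneath, hidden by pooled stain. With free filaments present, chance is the first explanation to exclude, and differences in filament density or organelle size could account for the variation between preparations.

Start with the existing images. Score end contacts and crossings separately, then shift the organelle outlines to random positions and score again. Compare the excess over chance across at least three preparations. On new grids, include an organelle-free blank and protease-treated or salt-stripped organelles, and score randomly chosen fields blind.

If ends are enriched, separate nucleation from capture. Clarify the protein by ultracentrifugation, block the film with about 1 mg/ml casein, and lower the protein concentration until blanks are almost empty. Formvar blocked only on ice can remain sticky for microtubules at 37°C, so if that is your setup, block again at 37°C before adding tubulin and check that the blanks improve. Fix at roughly 1, 3 and 10 minutes. Nucleation predicts short attached filaments that appear before free ones and lengthen with time. In parallel, offer preformed, stabilized filaments without soluble subunits. End binding there demonstrates capture, although both activities can coexist.

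If the result remains ambiguous, watch fluorescent subunits assemble on immobilized organelles by TIRF microscopy, which shows directly where each filament starts.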